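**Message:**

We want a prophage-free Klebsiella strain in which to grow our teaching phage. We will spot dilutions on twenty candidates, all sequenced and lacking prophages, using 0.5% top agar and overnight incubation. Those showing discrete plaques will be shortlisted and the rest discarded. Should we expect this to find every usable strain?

**Reply:**

Resident phages mimicking yours would be the obvious worry, but the sequencing addresses that. Notice instead that you are selecting on an outcome several steps past the one you need. Candidates can succeed at the first and never reach the last. A nuclease can cut efficiently near a fission yeast chromosome end yet fail a killing assay, because the cells repair the end and survive.

Here, making progeny is the cut, and a plaque is the killing. Infection may spread too slowly in agar to show, so you could discard a productive strain.

Keep every candidate giving an opaque zone without plaques, because its status is still open. Infect growing broth cultures at 0.1 phage per cell, include a cell-free control, and titrate on your current propagation strain at zero and 24 hours. Repeat independently, in duplicate. Many may stay flat, but shortlist any with a clear, repeatable gain.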